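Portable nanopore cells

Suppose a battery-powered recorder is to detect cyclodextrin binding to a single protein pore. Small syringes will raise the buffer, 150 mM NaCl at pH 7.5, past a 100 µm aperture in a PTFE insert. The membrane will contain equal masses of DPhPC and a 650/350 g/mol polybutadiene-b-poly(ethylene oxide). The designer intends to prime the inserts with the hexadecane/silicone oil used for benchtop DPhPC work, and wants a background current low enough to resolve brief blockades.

The priming oil must suit the membrane, whatever recorder is attached. Success with DPhPC is misleading here, because the mixed oil that seals the lipid leaves this hybrid leaky. Omit the silicone and prime a clean insert with a drop of 4% v/v hexadecane in pentane, allowing roughly two minutes to dry. This both removes silicone and supplies more hexadecane, and which change matters is not established. Before introducing the pore, look for under 10 pA at 100 mV and a capacitance typical of a bilayer. Specify 4% hexadecane for every hybrid insert.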